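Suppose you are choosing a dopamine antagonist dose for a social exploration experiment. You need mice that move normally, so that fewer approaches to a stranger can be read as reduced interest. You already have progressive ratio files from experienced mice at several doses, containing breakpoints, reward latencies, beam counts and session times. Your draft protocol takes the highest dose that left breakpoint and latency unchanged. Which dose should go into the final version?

Choose from the activity rates. At each dose, divide front and rear beam counts separately by session length, and look for both rates to stay close to vehicle. Well-rehearsed, cued behaviour, including reward retrieval, can persist under blockade that already reduces spontaneous movement. Exploration depends on spontaneous movement, so your draft dose could make sluggish mice look unsociable. Predict the two kinds of behaviour separately. Because the evidence is narrow and the ordering can vary, confirm normal locomotion in the empty social arena at your intended injection delay.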